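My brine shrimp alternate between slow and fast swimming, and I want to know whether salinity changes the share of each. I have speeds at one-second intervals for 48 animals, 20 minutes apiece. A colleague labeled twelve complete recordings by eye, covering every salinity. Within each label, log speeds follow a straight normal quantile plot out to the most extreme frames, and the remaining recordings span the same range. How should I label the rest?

A standard Gaussian hidden Markov model suits these data. Such models fragment bouts when movement has heavy tails, because a lone outlier can supply enough evidence to force a switch. That calls for Student's t emissions with a shared covariance and a fixed switching penalty. Your quantile plots stay straight through the extremes, and the other recordings contain nothing wilder, so that cause is absent.

1. Initialize each state's mean and variance of log speed from the labeled frames, and its switching probability from the labeled transitions.
2. Treat each animal as its own sequence. Run forward-backward, update the means, variances and transitions from the posterior weights, and repeat until the likelihood settles.
3. Confirm that the decoded bouts agree with your colleague's labels.
4. Average the posterior probability of fast swimming for each animal, and compare salinities with animals as the replicates.

Use common state definitions for that comparison. Fit animals individually as well, because salinity could change the speed of fast swimming as well as the time devoted to it.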